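A standard cocktail of receptor blockers is meant to silence rod and cone signals in isolated mouse retina, so that other light responses can be studied. The pathway that reports darkness can keep working, however, probably because one receptor type is only partly blocked. Its signal then gets credited to something else. Suppressing a process is easily confused with removing it.

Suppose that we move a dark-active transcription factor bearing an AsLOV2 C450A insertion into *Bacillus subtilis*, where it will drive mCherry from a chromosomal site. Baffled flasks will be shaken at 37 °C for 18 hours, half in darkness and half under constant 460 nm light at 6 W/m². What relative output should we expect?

Again a response is obstructed while its machinery stays in place, so persistent stimulation may get through. The mutation stands in for the cocktail, and the flavin, which still absorbs blue light, for the unblocked receptors. Output would fall, and light stress would get the blame.

In shaken *E. coli*, C450A hybrids withstand brief handling light but turn off after 16 hours at this intensity. Expect low output in the lit *Bacillus* too, provisionally, since the host differs. To settle it, vary exposure length, measure culture temperature, and include insert-free and factor-free strains. If the hybrid is switching, its fluorescence per cell should sink toward background while the insert-free strain stays bright.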